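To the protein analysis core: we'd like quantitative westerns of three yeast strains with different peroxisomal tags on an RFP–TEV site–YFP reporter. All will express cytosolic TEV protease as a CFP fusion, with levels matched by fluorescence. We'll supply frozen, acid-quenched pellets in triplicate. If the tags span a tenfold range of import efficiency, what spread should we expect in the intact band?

Unequal protease would be most people's first concern, but your CFP matching covers that.

The weaker point is relying on a membrane to end a reaction. An enzyme clinging to cargo can cross any barrier that passes complexes, and then consume the material you meant to count.

Peroxisomes do pass complexes, and TEV probably exploits this. Your intact bands may show almost no spread, with the good tags badly underrated, however precisely we quantify them.

Please send live cultures to the microscopy unit instead. RFP severed before import remains cytosolic, and RFP severed afterwards remains peroxisomal. Ask for unsaturated confocal images at identical settings, with peroxisomes located by YFP, and for the background-subtracted ratio B of peroxisomal to cytosolic RFP. Allow for the organelles' small volume share, v ≈ 0.0085, by calculating Bv/(Bv + 1 − v). A ratio of 4 corresponds to about 3% imported, and 50 to about 30%. Compare your three tags on those percentages.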